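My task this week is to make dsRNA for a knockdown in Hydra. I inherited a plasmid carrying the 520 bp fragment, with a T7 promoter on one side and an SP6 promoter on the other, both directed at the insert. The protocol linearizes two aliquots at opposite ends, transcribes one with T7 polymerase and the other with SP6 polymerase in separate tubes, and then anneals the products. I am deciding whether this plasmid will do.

I should use the plasmid as it is. Facing promoters lower yield when both are active on the same DNA in one reaction, probably because the polymerases run into each other. In that case I would want outward-facing promoters with a target copy apiece. Here each tube contains one polymerase that recognizes only its own promoter, so all transcription on a template goes one way. I will make the two strands, remove the DNA, anneal equal molar amounts, and check the duplex on a native gel.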